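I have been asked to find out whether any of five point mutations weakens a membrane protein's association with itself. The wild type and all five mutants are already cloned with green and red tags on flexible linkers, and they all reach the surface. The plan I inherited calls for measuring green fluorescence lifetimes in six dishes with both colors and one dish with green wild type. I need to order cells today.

What will I actually divide by? Efficiency is E = 1 − τDA/τD, and this plan takes every τD from wild type. That assumes the mutations leave the donor's own decay alone. Yet a distant substitution can shift it as much as FRET does, and neither flexible linkers nor normal trafficking rule that out. A longer baseline would make me report weakened association where nothing had weakened. A shorter one would exaggerate it.

Nobody knows how often this happens, so I have to measure it. I need twelve transfections per session, with each of the six proteins as donor alone and with its matching acceptor, plus a non-interacting membrane control for crowding.

I will inspect the donor-only lifetimes first, keeping compartment and settings fixed. Any construct outside replicate scatter gets verified and has its emission spectrum recorded. Then I will calculate E(v) = 1 − τDA(v)/τD(v) from each variant's own amplitude-weighted lifetimes and compare at similar, low expression.

I am ordering enough cells for the extra dishes.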